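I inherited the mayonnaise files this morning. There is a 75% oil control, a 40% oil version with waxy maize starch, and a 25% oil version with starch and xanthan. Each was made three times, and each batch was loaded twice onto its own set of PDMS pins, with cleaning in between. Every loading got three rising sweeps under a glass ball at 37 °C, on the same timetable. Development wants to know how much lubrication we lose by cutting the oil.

Above all, I must keep sweep 1 and average only sweeps that share a number. By sweep 2, the mayonnaise has already been rubbed and warmed, and the thickened versions may have nearly caught up with the control. Calling the first pass running-in could make oil reduction look almost free, and pooling would shrink its cost.

For each speed and sweep, I'll average the two loadings, then take the mean and standard deviation across the three batches. I need three panels against log speed, each showing all recipes, running from nearly intact to most worked. I'll look especially at the low-speed friction peak. There I'll also calculate each loading's relative drop from first sweep to third, (μ₁ − μ₃)/μ₁, and compare recipes.

Could the pins be responsible? The second loadings will help. If friction starts high again, permanent wear isn't the explanation. If only new pins give a drop, I'll suspect conditioning and reconsider.

I'll report the loss sweep by sweep, since nobody has established which one best represents the mouth.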